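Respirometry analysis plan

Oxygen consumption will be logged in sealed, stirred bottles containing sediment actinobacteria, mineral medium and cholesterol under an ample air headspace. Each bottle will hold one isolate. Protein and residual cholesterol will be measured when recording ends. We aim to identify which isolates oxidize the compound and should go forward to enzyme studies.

A flat trace may reflect how cholesterol was delivered. Each isolate will therefore be run with no carrier, with methyl-β-cyclodextrin and with tyloxapol, at tolerated concentrations, before any negative is assigned. A carrier that suits one isolate may fail another, and neither solubility nor performance on other steroids predicts the choice. For each condition, we will subtract oxygen uptake in inoculated, cholesterol-free bottles with matching carrier. Reproducible excess uptake in any condition, supported by cholesterol loss relative to uninoculated bottles, will qualify the isolate.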